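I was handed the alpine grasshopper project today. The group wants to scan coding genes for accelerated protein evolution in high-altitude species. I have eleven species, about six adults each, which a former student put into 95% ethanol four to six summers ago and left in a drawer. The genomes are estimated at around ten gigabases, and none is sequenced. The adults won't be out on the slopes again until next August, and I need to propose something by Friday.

These samples arose when living tissue, full of transcripts, lost its water to ethanol. That probably slowed RNA decay, and overlapping remnants could still assemble. Spiders kept like this can give thousands of shared genes and around 90% BUSCO recovery. For grasshoppers that is only plausible, so I need a pilot.

It seems well worth doing. Shotgun sequencing ten gigabases would give me mostly noncoding reads, baits would narrow the scan, and recollecting means waiting for August.

I'll reserve vouchers and take three animals, one from the earliest summer. I'll blot them, grind them whole over liquid nitrogen, and scale up from 900 µl of TRIzol and 8 µl of glycogen to suit their mass. I'll read the entire Bioanalyzer trace, since insect 28S often splits naturally. Good extracts go on to low-input cDNA amplification, sequencing and assembly, with insect groups for ortholog assignment.

After removing plant and microbial transcripts, I'll check 3′ bias and tally complete and fragmented BUSCOs separately. Only species that fail repeatedly go on next summer's collecting list.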